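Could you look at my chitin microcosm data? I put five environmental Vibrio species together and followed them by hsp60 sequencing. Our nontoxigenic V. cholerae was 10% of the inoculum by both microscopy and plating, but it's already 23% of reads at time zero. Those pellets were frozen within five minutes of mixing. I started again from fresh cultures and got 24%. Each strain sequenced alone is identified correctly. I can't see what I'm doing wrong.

You're probably doing nothing wrong. Vibrio-targeted hsp60 sequencing tends to overrepresent V. cholerae, though this depends on the primers and the other strains. Getting 23% and then 24%, with no time for growth, points to a consistent measurement bias of about 2.7-fold relative to the other strains. Sequencing each alone confirms identity, but can't reveal unequal recovery in a mixture.

There are three causes worth considering. The first two are likeliest, though how much each contributes is uncertain.

1. V. cholerae carries hsp60 on both chromosomes. Check all five genomes for second groEL copies your primers could amplify. Two copies against one would only give about 18%, so don't simply halve its reads. Fast-growing vibrios also contain multiple partly replicated chromosomes, so harvest all five in the same phase, ideally early stationary.
2. The primers may favor V. cholerae. Compare the primer sites in all five genomes, particularly near the 3' ends. Covering mismatched variants, lowering the annealing temperature a little and using fewer cycles can all help.
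3. Its DNA may be recovered better. Other strains may pellet poorly or lyse during a low-salt wash, which V. cholerae tolerates better. Wash in artificial seawater, or extract the mixture directly.

To narrow it down, extract each strain individually from a counted number of cells, quantify by Qubit, and mix the DNAs with V. cholerae at 10% of genome copies, allowing for genome size. Sequence that in triplicate beside your time zero extract. If it reads about 23%, the bias is in copies per genome, amplification or read processing, so also check that no species is being lost at filtering or merging. If it reads about 10%, the cause is DNA content or recovery, and your yields per cell will show which strains differ. An intermediate value suggests both.

You don't have to eliminate the bias to use the experiment. Sum the reads from all hsp60 copies within each species. Divide each species' time zero read share by its inoculum share, divide later read shares by that factor, and rescale to 100%. Derive the factors from your first run and test them on the second, plus a counted mix with different proportions, since a repeat only shows reproducibility. Because growth state and extraction may change on chitin, confirm a late time point with species-specific qPCR, which is also your fallback if the correction doesn't hold.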